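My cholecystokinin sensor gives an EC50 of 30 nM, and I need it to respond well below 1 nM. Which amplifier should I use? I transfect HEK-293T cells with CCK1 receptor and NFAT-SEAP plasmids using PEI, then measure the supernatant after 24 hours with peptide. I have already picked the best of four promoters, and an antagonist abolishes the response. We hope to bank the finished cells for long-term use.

Integrate the receptor and remeasure EC50 in the selected pool before choosing any amplifier. Your transient assays were suitable for promoters and specificity, but they can understate sensitivity by over two orders of magnitude. Uneven plasmid uptake is the likely reason, and tuning DNA amounts won't remove it.

1. Place the constitutive receptor and the reporter in separate Sleeping Beauty transposons with blasticidin and puromycin markers.
2. Treat 600,000 cells for 16 hours with 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg PEI.
3. Select for about ten days, starting at 5 µg/mL blasticidin and 2.5 µg/mL puromycin. Make sure untransfected controls die.
4. Give the pool, transient cells and receptor-free cells vehicle or 1 pM to 10 µM peptide, in triplicate, for 24 hours.
5. Fit Hill curves and compare log EC50 over separate runs.

Your receptor may shift less, since the supporting evidence is limited. Check directly that your target doses give graded SEAP signals above the vehicle mean plus three standard deviations. Then screen a few dozen clones for banking, and amplify only if they still miss your range.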